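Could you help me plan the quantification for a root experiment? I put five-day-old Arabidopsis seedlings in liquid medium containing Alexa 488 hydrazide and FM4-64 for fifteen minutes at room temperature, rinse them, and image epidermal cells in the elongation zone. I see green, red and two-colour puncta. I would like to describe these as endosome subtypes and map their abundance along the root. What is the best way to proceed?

Before mapping them, find out whether the colours depend on how you load the dyes. Root cell walls may retain molecules differently according to charge and size. During a short warm pulse, cells can therefore make vesicles while only one dye is abundant at the membrane. Walls also change along the root, so your map could partly reflect dye access.

The remedy is to let both dyes cross the wall while cold holds endocytosis still. The conditions below come from the alga Chara and are only starting values for roots.

1. Confirm that your seedlings tolerate a little over an hour on ice, with streaming and dye uptake resuming on warming.
2. Precool fresh seedlings in their usual medium for ten minutes.
3. **Transfer them to 2 mM Alexa 488 hydrazide mixed with 10 µM FM4-64 for 45 minutes on ice.** This step matters most. A dye added only at warming still has to cross the wall while uptake is running.
4. Rinse in ice-cold medium without dye, trying ten minutes first. Inspect a root straight away to verify that no cytoplasmic puncta have formed. Some wall signal will remain.
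5. Allow about 40 minutes at room temperature. Run your original pulse in parallel with an identical chase.
6. Image matching root zones, scanning quickly enough that moving puncta coincide between channels.
7. Calculate two-colour puncta divided by all Alexa-positive puncta for each cell. Keep this separate from intensity correlation, which can be middling even when almost every punctum contains both dyes.
8. Repeat with longer cold incubations to find where overlap stops rising.

If the green-only population largely disappears, treat it as a probable staining or detection effect and do not map it as a subtype. If single-colour puncta survive at the plateau, check that you could detect weak signal in the other channel. Only then is sorting worth proposing.

Support for the wall mechanism is limited, and this comparison changes both time and temperature. Improved overlap would leave the exact cause open, and some real sorting could remain.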